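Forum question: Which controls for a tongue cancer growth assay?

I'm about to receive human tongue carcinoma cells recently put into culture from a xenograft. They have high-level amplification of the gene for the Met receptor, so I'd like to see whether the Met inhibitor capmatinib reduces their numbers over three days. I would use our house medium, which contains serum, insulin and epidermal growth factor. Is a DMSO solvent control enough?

Best answer: Also take a day-zero count, and repeat both treatments with hepatocyte growth factor (HGF), the protein that switches Met on. In one Met-amplified line from a mouse mammary tumor recurrence, the three supplements you list fail to sustain proliferation until HGF is added. Should yours behave similarly, stalled controls could make capmatinib look useless. Experience differs among labs, so test it directly.

Wash the cells and plate replicates of DMSO, capmatinib, HGF plus DMSO, and HGF plus capmatinib. Try HGF at 250 ng/mL. Convert counts to doublings with log2(day-three count/day-zero count), and compare each drug group with its matching DMSO group. If neither DMSO group expands, sort out the culture before interpreting anything.

Comment: What causes the dependence? Would a different cause change your advice?

Reply: It could be a trait of the original mouse tumor or a consequence of establishing that line in HGF. Either way, you need dividing controls. Skip HGF if it adds nothing, run both media if it merely helps, and if growth depends on it, keep it and assess capmatinib with it.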